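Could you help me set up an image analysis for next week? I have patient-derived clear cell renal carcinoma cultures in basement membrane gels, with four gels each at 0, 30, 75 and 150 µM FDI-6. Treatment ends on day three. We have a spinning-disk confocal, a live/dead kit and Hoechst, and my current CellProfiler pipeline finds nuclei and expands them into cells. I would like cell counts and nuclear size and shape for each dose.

The essential change is to find cell bodies first. High doses of FDI-6 can leave something like half the cells without a Hoechst-visible nucleus, often with no ethidium labeling either. Your pipeline would report them as lost, while expanding each nuclear fragment into an extra cell. Evidence for the size of this effect is limited, so measure it in each culture.

1. Incubate the live gels in 2 µM calcein-AM and 4 µM ethidium homodimer-1 for 30 minutes, with 5 µg/mL Hoechst 33342 present for the last 8. Acquire transmitted light too, as affected cells can be faint.
2. Make calcein bodies your primary objects. Turn off roundness filtering to keep thin, protruding cells. Merge in ethidium-positive dead cells, and flag bodies that only transmitted light reveals.
3. Export one row per body. Report clusters you cannot separate as colonies, by number and size, since their nuclei will not give a dependable cell count.
4. Identify DNA objects separately and relate them to their parent bodies. Store fragment count, summed nuclear size and a label of intact, fragmented or undetectable. Retain parents with no DNA object, leaving nuclear size and shape empty.
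5. Derive thresholds from background and vehicle cells at the same depth. Look at treated cells before fixing a debris cutoff, or you may discard shrunken nuclei and fragments.
6. Summarize each gel by total cells, fragmented fraction and f = cells without a detectable nucleus / all cells. Show f with every nuclear measurement, because those measurements cover only 1 − f of the cells.

Have someone count bodies blind at all four doses, and confirm that vehicle f is close to zero. Search whole stacks for out-of-plane nuclei, and image an unstained treated gel for compound fluorescence.

Quenching, altered uptake or efflux could explain missing Hoechst, so fix gels and stain for lamin or use another DNA dye before claiming nuclear loss. Calcein-positive cells are also not necessarily able to divide.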